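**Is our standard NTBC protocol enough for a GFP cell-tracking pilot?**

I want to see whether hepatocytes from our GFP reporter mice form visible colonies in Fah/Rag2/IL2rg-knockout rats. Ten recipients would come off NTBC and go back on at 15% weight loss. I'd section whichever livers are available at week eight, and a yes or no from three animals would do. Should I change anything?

No, that protocol fits the job. You would need to rethink it for human hepatocytes, since most rats carrying those don't survive five months of withdrawal with weight-based rescue. There you would pretreat with retrorsine and alternate low and high NTBC on fixed dates.

Reporter mouse cells harvested at week eight can be managed with the ordinary 15% threshold. Roughly half the recipients won't reach harvest, so ten should give you about five to section. Include those losses in your welfare plan, monitor daily with humane endpoints, and run your standard protocol.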